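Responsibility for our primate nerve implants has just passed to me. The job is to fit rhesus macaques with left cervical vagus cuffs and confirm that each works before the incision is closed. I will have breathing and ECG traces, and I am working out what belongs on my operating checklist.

What looks like a single vagus in a rhesus may include the sympathetic trunk, so cuffing it untouched could drive both. I must first locate that trunk under magnification and exclude it, opening the epineurium if they share one and keeping every fascicle intact.

Next I will give 30-second trains under propofol, off the ventilator. I am looking for breathing that repeatedly slows by over a fifth while the heartbeat changes little. If the heart speeds up, I will suspect sympathetic capture. Support for that sign is limited, so I will check by inspecting, refitting and stimulating again.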